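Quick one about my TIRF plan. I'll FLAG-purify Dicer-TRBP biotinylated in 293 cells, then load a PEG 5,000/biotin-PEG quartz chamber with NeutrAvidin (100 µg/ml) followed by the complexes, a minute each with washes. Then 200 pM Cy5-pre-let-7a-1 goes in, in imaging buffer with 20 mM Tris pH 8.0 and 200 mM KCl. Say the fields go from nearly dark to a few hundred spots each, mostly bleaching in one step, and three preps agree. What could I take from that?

I'll follow the protein first. FLAG purification leaves behind most free biotin and the cells' naturally biotinylated proteins, and NeutrAvidin capture adds a second selection. A minute will capture only part of the sample, but single-molecule imaging needs very little. What survives the washes should be mainly tagged complexes, although some Dicer could have lost its TRBP.

The RNA can then stay in solution, bind those complexes or stick to the surface. At 200 pM, free molecules diffuse too quickly to form spots and add only faint background. Sticking would give single-step spots too, and the initially dark field does not exclude it. To explain the result, however, it would have to supply hundreds per field. PEG suppresses adsorption, both NeutrAvidin and exposed quartz are negative at pH 8, like the RNA, and 200 mM KCl weakens attraction to local positive patches. On a reasonably coated slide I'd roughly expect a handful to a few tens of background spots. A channel without complexes would put a number on that, but is unlikely to overturn the result.

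Once bound, the RNA could dissociate or, if magnesium is present, be diced, with the labelled fragment either staying or leaving. Release, unlabelled RNA and bleached dye all lower the count, while a retained product looks just like intact precursor. That limits what I can say about occupancy and processing, but each such spot still began with binding. A sudden disappearance can also be departure instead of bleaching, though either indicates one dye.

I would take this as reproducible binding of pre-let-7a-1 by your immobilised Dicer-TRBP preparation, mostly with one labelled RNA per spot, assuming one Cy5 per RNA. It is a sound basis for single-molecule measurements. The counts alone do not give affinity, the active fraction, which subunit holds the RNA or whether cleavage occurred.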